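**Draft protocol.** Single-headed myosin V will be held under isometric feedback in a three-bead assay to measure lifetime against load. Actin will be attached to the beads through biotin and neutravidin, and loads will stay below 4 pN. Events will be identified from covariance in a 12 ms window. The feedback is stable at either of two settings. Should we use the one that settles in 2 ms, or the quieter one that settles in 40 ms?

**Comments.** Failure of the bead linkages is a natural worry, but these loads are modest for biotin and neutravidin.

The choice matters because release is being judged indirectly. When an indicator can blink without any change of state, a second signal has to arbitrate, and it can do so only if it responds faster than the interval in dispute.

Covariance can blink in this way during cardiac myosin attachments under feedback. Whether it does with myosin V needs checking, but it would make detachment look too fast, especially where lifetimes are longest. The arbiter is motor-bead force. With 40 ms settling, force would linger through a short gap even after a real release, so you could not tell a split attachment from a quick rebinding. The faster setting preserves that distinction.

1. Use the 2 ms setting, and verify the relaxation time after unmistakable detachments.
2. Search pilot traces for brief covariance rises under continuing load. If none occur, merging is unnecessary.
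3. If they occur, merge across each gap that both lasts less than 24 ms, twice the window, and shows no return of motor-bead force to baseline. Inspect events near zero force separately.
4. Only then exclude events under 24 ms, measure durations and forces, and fit rates with that cutoff.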